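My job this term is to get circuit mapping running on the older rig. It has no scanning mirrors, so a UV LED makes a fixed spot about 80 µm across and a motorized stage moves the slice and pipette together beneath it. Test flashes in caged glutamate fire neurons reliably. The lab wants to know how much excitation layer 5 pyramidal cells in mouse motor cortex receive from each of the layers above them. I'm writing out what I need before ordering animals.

An LED spot this broad will excite parvalbumin (PV) interneurons just as a laser would. They fire early and seem to cancel spikes in nearby excitatory cells, so I would underestimate input unevenly across layers. Clamping at chloride reversal won't retrieve spikes that never happened, and GABA-A blockers would make the slice epileptiform. I need PV cells switched off just around each flash.

I'll order PV-Cre mice and inject Cre-dependent eNpHR3.0 virus 2–4 weeks ahead. With only 0.5–1 mm of spread, I must check that expression spans my grid.

The key addition is full-field 593 nm light, brought in by a dichroic that reflects yellow and transmits UV. It will start 7 ms before each flash and end 60 ms after it. I'll raise its intensity until labeled PV cells give no evoked spikes in cell-attached recordings.

My room-temperature ACSF will contain 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. I'll hold cells near −60 mV with cesium gluconate. The usual laser setting of 50 mW for 0.3–0.8 ms won't transfer directly, so I'll calibrate the LED for brief, prompt firing. I'll step pseudorandomly among sites 100 µm apart, one every 5 seconds, mapping each cell with yellow on and off.

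I'll sum EPSCs starting 3–25 ms after the flash, discard earlier direct responses, and subtract spontaneous rate × mean amplitude × 22 ms. Any spike counts used for normalization need matching illumination.

Near −5 mV, silencing should remove roughly half or more of the IPSCs starting at 2–10 ms and mostly spare later ones. If the EPSC rate stays high well beyond 10 ms, I'll suspect polysynaptic recruitment.

I'll report silenced maps as lower bounds, given incomplete expression, other interneurons and severed axons. The supporting evidence is slim and comes from somatosensory cortex, so I'll include my own silenced-to-control ratio for every layer.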